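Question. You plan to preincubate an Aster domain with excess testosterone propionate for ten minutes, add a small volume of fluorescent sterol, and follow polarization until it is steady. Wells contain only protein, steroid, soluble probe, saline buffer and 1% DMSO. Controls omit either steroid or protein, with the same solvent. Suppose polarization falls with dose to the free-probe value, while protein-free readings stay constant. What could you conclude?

Model answer. Solvent damage to the protein would not explain the dose dependence, because every well has the same DMSO.

Giving a greasy inhibitor a head start can exaggerate its effect if the assay then supplies another phase for it to enter. In liposome transfer assays, an Aster domain preloaded with steroid pauses and then works rapidly, probably because the steroid moves into the membranes. Initial rates there overstate inhibition, so the steroid should meet the liposomes first.

These wells, however, hold no liposomes or micelles. Adding probe supplies no membrane to draw steroid away, and the reading is taken once it has settled.

The ordinary conclusion therefore holds: the steroid displaces the probe from the domain, consistent with competitive binding. Keep the planned order of addition, plot steady polarization against dose, and fit a displacement curve. Report its midpoint as the IC50 for probe binding under these conditions.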